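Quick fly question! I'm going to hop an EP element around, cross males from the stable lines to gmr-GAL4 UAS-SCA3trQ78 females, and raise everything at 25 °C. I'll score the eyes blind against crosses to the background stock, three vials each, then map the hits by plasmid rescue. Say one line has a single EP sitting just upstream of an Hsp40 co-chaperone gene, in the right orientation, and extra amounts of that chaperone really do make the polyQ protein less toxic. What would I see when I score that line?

An EP element carries GAL4 binding sites and a promoter pointing out into the flanking DNA. In your orientation, gmr-GAL4 will drive the Hsp40 gene in the same eye cells that make the Q78 protein, which on its own causes pigment loss and retinal degeneration.

Could the extra UAS sites rescue the eye just by drawing GAL4 away from the Q78 transgene? GAL4 would have to be in short supply, but gmr-GAL4 is a strong driver and you're adding only one element. Your other single-insertion lines carry the same sites too, so competition wouldn't make this one stand out.

You should see suppression. Progeny carrying the EP, driver and Q78 transgene will have better-preserved pigment and a more regular eye surface than age-matched flies from the background cross, consistently across the three vials. Depending on how much chaperone is made, the rescue could be partial or close to normal. If the insertion is on the X, only daughters will inherit it and show rescue. Plasmid rescue should then place it just upstream of the Hsp40 gene.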